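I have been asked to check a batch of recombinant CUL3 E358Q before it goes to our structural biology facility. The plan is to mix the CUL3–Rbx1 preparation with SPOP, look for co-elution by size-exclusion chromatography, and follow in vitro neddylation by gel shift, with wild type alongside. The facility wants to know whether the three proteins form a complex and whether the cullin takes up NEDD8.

This variant gives me a moment's pause, because in cultured cells it assembles and is neddylated normally while failing to lower EWS–FLI1. If anyone wanted it declared neutral, I would need substrate levels and SPOP–substrate binding. But the facility is asking only about complex formation and NEDD8 attachment, and the column and gel measure exactly those things. Nothing in my answer depends on degradation. I'll run both assays as proposed and report whether this batch assembles and is neddylated.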